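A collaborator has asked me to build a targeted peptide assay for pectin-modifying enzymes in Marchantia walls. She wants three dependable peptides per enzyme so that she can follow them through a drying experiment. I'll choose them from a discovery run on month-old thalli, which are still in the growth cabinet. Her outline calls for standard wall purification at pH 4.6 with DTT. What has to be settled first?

Dependable peptides require proteins that haven't been coated in oxidized phenolics, so my first decision concerns grinding. Her DTT won't stop this species from going deep brown in acid, however unremarkable its total phenolics look. Nor would size exclusion undo the damage.

I'll amend the outline to combine acid-tolerant TCEP at 10 mM with 20 mM DTT and PVPP, retitrated to pH 4.6, ahead of any tissue disruption. Better peptide coverage isn't established, so I want pale brown replicates with matching band patterns before I pick targets.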